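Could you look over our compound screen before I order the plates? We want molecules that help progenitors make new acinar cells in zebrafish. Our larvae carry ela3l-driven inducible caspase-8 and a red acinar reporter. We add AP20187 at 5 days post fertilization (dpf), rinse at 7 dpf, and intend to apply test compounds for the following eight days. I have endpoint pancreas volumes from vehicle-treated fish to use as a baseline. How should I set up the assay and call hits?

Move the ablation to 7–9 dpf and collect a new baseline before screening anything. At 5–7 dpf the acinar population is still multiplying fast, however mature it looks. Treating then spares several percent of the tissue, probably cells that activate ela3l after the rinse. Any compound that speeds their division would look like a progenitor hit. Your endpoint would give no warning, because both schedules recover to around a quarter of control size after eight days.

First, check the timing if your temperature or feeding is nonstandard. Expose untreated fish of successive ages to EdU for 48 hours, find where incorporation declines, and try ablations before and after that point. The recommended window has not been shown to be the best possible one.

Next, treat a validation batch with 5 µM AP20187 at 7 dpf and rinse at 9 dpf. Take samples immediately and 2, 4, 6 and 8 days later, supplying EdU for the 48 hours before each. Calculate remaining fraction = treated volume / age-matched control volume.

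Accept the assay on its day 2–4 results, once dead material has cleared. A nuclear reporter should show virtually no acinar cells, and qPCR should confirm reduced ela3l and trypsin. Red specks alone may just be aggregated protein. Cells carrying both reporter and EdU should be very rare through day 4. If you see many, try a later start, as raising the dose does nothing to cells without transgene expression.

Then screen against ablated vehicle controls, which should stall for about four days and accelerate at days 6–8. Retest compounds that shorten the lag or increase recovery.

Finally, examine hits with a ptf1a reporter. A few ptf1a-positive, ela3l-negative cells survive in the pancreatic head and probably supply the new tissue, but you would need permanent lineage tracing to establish that your compounds act through them.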